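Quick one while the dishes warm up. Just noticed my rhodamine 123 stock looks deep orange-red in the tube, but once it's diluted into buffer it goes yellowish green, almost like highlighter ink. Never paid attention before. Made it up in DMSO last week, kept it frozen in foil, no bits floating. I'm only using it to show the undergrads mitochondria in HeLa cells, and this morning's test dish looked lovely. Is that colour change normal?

Yes, that's normal. Concentrated rhodamine 123 absorbs so much blue and green light that it looks orange-red, and its own fluorescence is largely quenched or reabsorbed. Dilute it and the green emission escapes, giving that highlighter look.

Frozen in DMSO and wrapped in foil is the right way to keep it, and your test dish shows it's working. Show the undergrads both tubes under a blue LED for a quick lesson in fluorescence.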